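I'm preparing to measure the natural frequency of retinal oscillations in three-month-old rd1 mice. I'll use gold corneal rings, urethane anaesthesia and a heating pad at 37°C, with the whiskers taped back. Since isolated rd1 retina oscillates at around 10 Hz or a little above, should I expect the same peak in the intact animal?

You want to call the result natural, yet every recording will come from tissue exposed to a drug. Compounds given for practical reasons often act beyond their intended job, leaving no untreated baseline. Bafilomycin, used to block the end of cellular recycling, also raises a signal at its beginning, even in well-fed control cells.

Your unavoidable drug is the anaesthetic, and its particular effect has to be learned from recordings. Under urethane, expect a tall peak at 7-8 Hz, roughly 1 Hz wide. The mechanism is unknown. You could easily conclude that the retina runs more slowly inside the animal, when your anaesthetic had slowed it.

I would switch to intraperitoneal ketamine, 87.5 mg/kg, plus xylazine, 10 mg/kg, with 10% ketamine top-ups starting within the hour. You should then see a peak at 10-15 Hz, in line with isolated retina, and about 5 Hz wide. The evidence is sparse and includes no awake mice, so report the value with its anaesthetic, and never pool it with urethane data.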